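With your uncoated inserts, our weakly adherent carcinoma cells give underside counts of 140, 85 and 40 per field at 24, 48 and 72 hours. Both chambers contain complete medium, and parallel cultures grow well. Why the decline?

Most likely, the cells are crossing and then falling off the underside, so your counts show only those still attached. Weakly adherent cells hold poorly to uncoated membrane, and long runs with serum on both sides favor this loss, with no serum gradient to drive new arrivals. Healthy parallel cultures make cell death less likely.

To tell the causes apart, inspect the wells and spin down the lower medium before fixing:

- Live cells floating or growing on the well bottom indicate detachment during culture. To help retain them, coat the underside with fibronectin at about 10 µg/mL or collagen I at about 50 µg/mL for an hour at 37°C.
- Few cells below, with bare patches on the membrane, suggest loss during processing, as older clusters peel off easily. Fix in 4% paraformaldehyde for 15 minutes before rinsing or swabbing, and wash by gentle dipping.
- Mostly dead cells and yellow medium suggest overcrowding in the small insert. Seed fewer cells and finish earlier.

For the next run, compare coated and uncoated inserts at 8, 16 and 24 hours, since your peak may come before 24 hours. Choose a time when counts are still rising and few cells lie below. If you want to measure chemotaxis, use 0 to 1% serum above and 10% below.

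If cells still drop off, report underside and lower chamber cells separately, with their sum as total crossing. Use calcein AM or an ATP assay, or count viable floating cells and about eight floor fields. Multiply mean field counts by surface area over field area before adding, as a 24-well floor is about 1.9 cm² and a 6.5 mm membrane only 0.33 cm². Keep the run within 24 hours to limit proliferation.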